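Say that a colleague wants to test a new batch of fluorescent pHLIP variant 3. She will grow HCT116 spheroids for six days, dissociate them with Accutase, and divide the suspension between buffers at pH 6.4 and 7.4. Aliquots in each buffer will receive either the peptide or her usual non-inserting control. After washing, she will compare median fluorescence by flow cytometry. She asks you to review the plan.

Run the experiment as planned, comparing pHLIP directly with the control at each pH. Position matters when peptide is applied to intact spheroids, where a nonspecifically labeled rim can be mistaken for acidic tissue. Her cells are separated before they meet the peptide, so all have equal access to it, and there is no rim or core to account for.

She should keep the cytometer settings constant across tubes. If pHLIP fluorescence rises in the acidic buffer relative to the control, she can conclude that the batch labels cells in a pH-dependent way.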